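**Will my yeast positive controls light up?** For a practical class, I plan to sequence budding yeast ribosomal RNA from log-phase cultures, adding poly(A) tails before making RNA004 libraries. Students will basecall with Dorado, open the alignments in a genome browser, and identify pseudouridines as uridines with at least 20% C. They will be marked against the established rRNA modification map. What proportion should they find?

**Best answer:** Possibly far fewer than the answer sheet lists. The exercise makes something visible through a flaw in how it is read. Developers work to remove such flaws, so a demonstration that succeeds on one generation of equipment can go blank on the next, although the molecules are the same.

Those conspicuous C calls are an RNA002 hallmark. On RNA004, a position can be entirely pseudouridine and still look like an ordinary U in the browser. Students could then conclude that a well-established site is unmodified. I can't give a proportion: the synthetic evidence covers few contexts, labs report mixed results, and for crowded yeast rRNA this is a suspicion. Check it in a pilot by plotting mismatch against Dorado occupancy at mapped sites.

For the class, turn on Dorado's pseudouridine model and drop the 20% C rule. Have students divide modified reads by valid reads, using at least 20 and ignoring C calls. They should subtract the false-positive rate for the same 9-mer in unmodified, in vitro transcribed rRNA, processed identically, and keep adjusted values of 20% or more. Have them flag sites within five bases of another modification as uncertain, and award high confidence only to the remaining calls that the established map supports.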